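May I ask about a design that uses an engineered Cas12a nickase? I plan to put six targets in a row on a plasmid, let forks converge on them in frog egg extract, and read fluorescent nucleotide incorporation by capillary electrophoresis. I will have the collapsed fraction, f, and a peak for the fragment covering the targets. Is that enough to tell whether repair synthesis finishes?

Add a one-target plasmid. With Cas9 H840A in Xenopus extract, five tandem targets give efficient collapse but no detectable completion, while one gives detectable, erratic synthesis. Your enzyme might differ, but the same behavior would make repairable breaks look irreparable.

Across several runs, normalize each plasmid's target peak to an unnickable fragment and its own nuclease-dead control. Subtract the no-repair expectation, 1 − f/2, adjusted for replication efficiency, and investigate stray peaks. Retain six targets if they clearly exceed that expectation and match one target per collapse. If they repair less, adopt the single target.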